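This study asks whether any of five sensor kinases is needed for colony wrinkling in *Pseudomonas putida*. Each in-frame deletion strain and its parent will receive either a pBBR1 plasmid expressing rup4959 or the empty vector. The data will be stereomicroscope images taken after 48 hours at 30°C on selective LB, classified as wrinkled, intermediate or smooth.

**Eligible clones.** Only clones obtained by triparental filter mating, using an *E. coli* donor and a pRK600 helper, will be analyzed. Electroporation reportedly rearranges these constructs, unlike conjugation, and could make a dispensable kinase appear essential for wrinkling. Resistance and colony PCR will not count as proof of integrity. Because the evidence is qualitative, no error rate will be assumed.

**Primary outcome.** We will report the proportion of each class among at least 50 exconjugants per strain, before choosing any clones. Where a strain splits, every class will be followed up.

**Verification.** Plasmids from smooth clones will be sequenced in full and compared with the stock. Those clones will then be passaged without antibiotic, confirmed plasmid-free by sensitivity and extraction, and mated again. A further 50 exconjugants will be classified.

**Decision rules.** Uniform wrinkling after reintroduction will be treated as a probable fault in the earlier plasmid. Continued smoothness with an intact plasmid will be treated as chromosomal. A kinase will be declared necessary only if complementation also restores wrinkling.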